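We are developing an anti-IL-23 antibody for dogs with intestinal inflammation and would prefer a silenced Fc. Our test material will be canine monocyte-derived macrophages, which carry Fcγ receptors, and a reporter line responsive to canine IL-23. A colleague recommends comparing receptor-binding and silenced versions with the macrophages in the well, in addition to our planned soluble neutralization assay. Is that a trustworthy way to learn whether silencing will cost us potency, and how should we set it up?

A soluble neutralization curve records what antibody does to cytokine that has already left its source. A co-culture curve also includes whatever happens between antibody and producer. With human CD64-positive THP-1 producers, wild-type anti-IL-23 IgG1 beats its LALA counterpart by about 5- to 20-fold, though the two tie when premixed. Without the co-culture, silencing appears to cost nothing.

That difference depends on an Fc capable of binding Fcγ receptors. Perhaps tethered antibody catches IL-23 as it is released, although removal of antibody-bound cytokine by the producers would also fit. Your colleague's comparison is a direct test for an Fc contribution in your wells, but I would not promise that dog macrophages will show one, or that it would carry into an inflamed gut.

1. Make pairs with identical variable regions. Confirm that one binds canine Fcγ receptors and the other does not, since mutations need not behave alike across species.

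2. Find stimulation conditions that give a clear IL-23-dependent signal, and collect cell-free conditioned medium under those conditions.

3. Run antibody-free time courses and read at the peak. About 16 hours for co-culture and 5 hours for conditioned medium suit the THP-1 system, so sample around those times.

4. Titrate each pair in macrophage-reporter co-culture and premixed with the conditioned medium. This is the essential comparison, so use the same reporters, keep partners on one plate and include an isotype control.

5. Extend the dilutions to both plateaus. The receptor-binding version could gain potency, the silenced one could lose it, or both could happen.

6. Repeat with canine IgG, which will be present in the animal and may compete away an advantage.

7. For each condition, divide the silenced IC50 by the receptor-binding IC50.

If the ratios stay near one, keep screening in the soluble assay. If they rise only in co-culture, rank your candidates there, with canine IgG and in the Fc format you intend to give to dogs.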